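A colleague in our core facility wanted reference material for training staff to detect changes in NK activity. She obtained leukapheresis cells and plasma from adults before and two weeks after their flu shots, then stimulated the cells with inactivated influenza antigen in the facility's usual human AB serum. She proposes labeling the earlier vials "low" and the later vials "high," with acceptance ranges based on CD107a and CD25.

These labels are unlikely to hold. Serum pooled from adults contains enough anti-influenza IgG to support both markers before vaccination, so the two sets will probably look much alike. CD25 will not reliably reveal added T cell help either, because it relies on IgG and type I interferon and is not detectably reduced by neutralizing IL-2.

Qualify the cells on IFN-γ instead. Run part of one serum lot over protein G, confirm depletion by ELISA, and culture both collections for 18 hours in 10% intact or depleted serum. Subtract the antigen-free control, then subtract baseline from the later visit within each medium. Group donors by cytomegalovirus status, because carriers often show little boost.

For an antibody-dependent reference, keep the baseline cells fixed and compare CD107a in that donor's earlier and later plasma. Qualify each vaccine type separately, since plasma can increase degranulation after intramuscular vaccination but is not expected to after nasal vaccination.

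Experience differs among laboratories, and later plasma sometimes lowers CD107a. Verify each pair in this apheresis material before assigning any label.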